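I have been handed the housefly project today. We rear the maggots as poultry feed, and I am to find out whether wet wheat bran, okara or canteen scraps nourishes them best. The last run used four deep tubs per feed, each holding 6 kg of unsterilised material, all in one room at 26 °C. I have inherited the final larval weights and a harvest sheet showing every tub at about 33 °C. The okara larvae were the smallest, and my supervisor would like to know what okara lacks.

Before I look for a missing nutrient, I need to know how hot those tubs got. Moist feed in bulk makes its own heat. One material may heat early, probably through microbes, and another late, as the larvae grow. In black soldier fly rearing, feeds can be over 20 °C apart midway and still agree at harvest. I cannot assume that size for houseflies, since heating depends on batch size, depth and aeration, but my harvest sheet cannot exclude it. For the old run, I will write that earlier temperatures are unknown and that both heat and nutrition remain possible.

For the rerun, I will do the following.

1. I will probe the core of every tub at least daily from setup. This matters most, because I cannot recover it later. I will also record pH, edge temperature and where the maggots gather, as they may avoid the centre.
2. I will weigh a sample daily and calculate growth in percent per day as 100 × ln(later weight / earlier weight) / days elapsed.
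3. I will plot temperature, pH and growth together, compare the height, timing and duration of the peaks, and test the diet-by-time interaction with tubs as the repeatedly measured units.
4. I will look for slower growth during or after heating and count survivors. Lethal air temperatures are not core limits, so I will compare time above several thresholds.

If the curves stay together, my worry recedes. If they separate, I will report the combined effect of each feed and the conditions it generated. A temperature covariate cannot reliably untangle them if only okara runs hot.

To find the cause, I would then rear each feed with and without cooling, at the same ration, moisture and density, and confirm that the cooled curves match. If the weight gap shrinks, heat is implicated.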